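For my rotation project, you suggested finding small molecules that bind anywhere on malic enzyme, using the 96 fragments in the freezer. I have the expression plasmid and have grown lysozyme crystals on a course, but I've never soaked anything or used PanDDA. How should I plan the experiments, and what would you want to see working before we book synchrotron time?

Aim to soak one fragment per crystal, and put most of your effort into reproducible crystals.

- Purify about 10 mg, finishing with gel filtration, and check activity at 340 nm.
- Add about 5 mM NAD or NADP, whichever your isoform uses, even though hits anywhere count. Without cofactor, nearby loops can vary between crystals and swamp PanDDA with false hits.
- Try published conditions and commercial screens at around 10 mg/mL, with and without manganese, then seed.
- Test 5, 10 and 20% DMSO for one hour and overnight, aiming for 25 to 50 mM fragment. Practise on lysozyme first.

Before booking the full screen, I'd want mock soaked, cryocooled crystals routinely reaching 2.5 Å or better in one form, a refined model with clear cofactor and loop density, and a supply of about 250. That covers duplicates, losses and 40 DMSO controls, which give PanDDA its background for spotting weak binders.

If you have no crystals by halfway, we should screen by STD NMR or thermal shift.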